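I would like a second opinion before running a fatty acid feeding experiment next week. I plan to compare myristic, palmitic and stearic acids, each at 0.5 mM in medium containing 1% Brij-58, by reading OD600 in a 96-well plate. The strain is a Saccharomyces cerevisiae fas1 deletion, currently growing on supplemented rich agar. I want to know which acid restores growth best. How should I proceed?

Your plan is sound. Brij-58 gives false negatives with lipid-starved Malassezia furfur and M. pachydermatis, which need a carrier such as Tergitol NP-40 to grow on single fatty acids. Your strain is a Saccharomyces synthase mutant, for which Brij-58 is an established, effective carrier, so keep it.

1. Prepare each acid at 5 mM in 10% Brij-58. Warm until dissolved, filter, and warm again before dispensing so that every well gets the intended dose.
2. Grow a preculture at 30°C in your usual supplemented medium, and harvest it while it is dividing actively.
3. Have the plate ready before harvesting. Put 120 µl of medium and 15 µl of stock in each test well. Include Brij without fatty acid as a negative control and your routine supplement as a positive control.
4. Wash the cells briefly, resuspend them at an OD600 of about 0.5, and immediately add 15 µl per well. Do not add a starvation period. These mutants die quickly without fatty acids, and you could lose nearly all of them within a working day.
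5. Set up a cell-free well for each supplement, since palmitic and stearic acids can form particles that scatter light.
6. Shake at 30°C and read hourly for two to three days. Repeat with independent precultures.
7. Subtract the matching blanks, then compare lag, exponential growth rate and final density. Examine any unexpectedly cloudy wells under the microscope.

The positive control should grow normally, and the negative control should show little more than a brief initial rise. If both behave, you can read differences among the acids as differences in how well they rescue your mutant at this concentration. Myristic acid is likely to do well, because Saccharomyces synthase mutants prefer it.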